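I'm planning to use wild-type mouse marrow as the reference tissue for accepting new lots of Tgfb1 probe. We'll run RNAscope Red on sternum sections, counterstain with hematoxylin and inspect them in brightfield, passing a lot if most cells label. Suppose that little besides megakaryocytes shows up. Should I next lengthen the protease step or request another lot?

Your pass mark depends on seeing slight deposits in a densely stained field. Under those conditions, a label can be present yet invisible, and a limit of viewing is easily blamed on chemistry.

Small marrow cells are mostly nucleus, and their massed hematoxylin hides red dots, while big, strongly expressing megakaryocytes remain prominent. A good probe gives just the picture you describe, so you could reject a sound lot or overdigest your sections.

Your next move should be to put that very slide under a TRITC/Cy3 filter, since the red product fluoresces and brightfield alone cannot establish that these cells are negative. A widefield microscope with a mercury lamp will do. Compare a dapB negative-probe section at identical settings, ignoring diffuse glow and anything also visible in green. Troubleshoot the staining only if discrete dots are still missing from the small cells in fluorescence.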